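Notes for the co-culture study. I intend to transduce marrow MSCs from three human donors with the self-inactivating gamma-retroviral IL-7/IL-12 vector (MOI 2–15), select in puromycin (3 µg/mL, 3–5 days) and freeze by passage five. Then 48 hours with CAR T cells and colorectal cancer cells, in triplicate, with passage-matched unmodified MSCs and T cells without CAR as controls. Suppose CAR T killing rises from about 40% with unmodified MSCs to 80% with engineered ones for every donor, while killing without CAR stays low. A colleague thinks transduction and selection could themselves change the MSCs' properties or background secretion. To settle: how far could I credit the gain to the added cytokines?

Consider what an engineered MSC goes through. It takes up vector, integrates it while dividing and starts secreting cytokines. The vector cannot spread, and any innate response to entry should fade within days. In puromycin, a resistant cell inactivates the drug and keeps translating while its untransduced neighbours die. It is then washed, expanded, frozen and thawed, so it meets the T cells well after these stresses, with negligible drug remaining. Your controls share its passage history.

Your colleague's concern is that something lasting survives this. Selection could favour faster-dividing cells, or sparse survivors could age through extra doublings, altering secretion or weakening T cell suppression. To explain your result, however, that change would have to double killing in all three donors. Integration sites differ from cell to cell, and a brief selection at these MOIs should leave a broadly polyclonal population. Modest shifts are plausible, but such a large, consistent one is unlikely unless the cultures are visibly depleted or senescent.

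Once in the well, the MSC keeps supplying IL-7 and IL-12 for 48 hours. A nearby CAR T cell that engages a tumour cell becomes more responsive to IL-12, which boosts interferon gamma and cytotoxicity, while IL-7 supports its survival. That directly predicts your gain. Could the MSCs instead be harming the tumour cells or provoking indiscriminate killing? The low killing without CAR argues against either contributing much.

You could reasonably credit most of the gain to the added cytokines enhancing CAR-dependent killing, with vector handling an unlikely main explanation. Confirm secretion after thawing, and give both MSC preparations the same recovery time. The design does not separate IL-7 from IL-12 or show synergy. A puromycin-selected control vector or cytokine neutralisation would measure any residual handling effect and make the attribution formal, but I would expect your conclusion to hold.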